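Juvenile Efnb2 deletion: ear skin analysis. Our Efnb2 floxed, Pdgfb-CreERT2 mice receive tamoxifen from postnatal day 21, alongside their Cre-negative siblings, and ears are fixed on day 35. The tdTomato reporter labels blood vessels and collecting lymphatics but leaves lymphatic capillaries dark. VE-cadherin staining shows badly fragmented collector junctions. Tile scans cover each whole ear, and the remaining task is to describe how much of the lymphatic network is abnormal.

Most people would score only tdTomato-positive vessels. However, collector damage can disorganize buttons in untargeted capillaries within two weeks, without any further challenge.

1. Measure capillary button length, spacing and orientation too, because defects can extend beyond recombination. The affected fraction is unknown, so sample widely.

2. Compare each mouse with tamoxifen-treated Cre-negative siblings, segment for segment, because a mutant's dark capillaries may be abnormal.

3. Treat capillary defects as potentially secondary, even after pan-lymphatic deletion. Establishing a local requirement takes capillary-restricted or sparse deletion with healthy collectors.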